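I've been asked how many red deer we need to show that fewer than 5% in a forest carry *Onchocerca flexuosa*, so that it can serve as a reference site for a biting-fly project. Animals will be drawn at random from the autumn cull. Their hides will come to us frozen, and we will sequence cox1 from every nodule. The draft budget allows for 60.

Hunters favouring healthy-looking specimens for us would be the obvious objection, but the random draw takes that choice away.

What bothers me is that we receive one fraction and make a claim about the whole. If the target goes preferentially into the other fraction, being elsewhere looks like being scarce. Protein work has this trouble: spinning debris out of a detergent-free homogenate also removes membrane-bound proteins, which then seem depleted however many replicates are run.

Our discarded pellet would be the carcass. With no positives, the upper 95% limit is about 3/(n × s), where s is the chance of detecting an infected animal. Sixty gives 5% only if s is one, so we could approve a heavily infected forest.

Skinning takes *O. jakutensis* nodules off with the hide but leaves most *O. flexuosa* in the back-muscle fascia. On hides, s is unknown and may be near zero, so I can't justify any sample size. I'll request access before trimming and search each hide with its carcass, covering shoulder blades to sacrum and the thighs. Even then, I'll budget for more than 60 paired examinations, since detection won't be perfect.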